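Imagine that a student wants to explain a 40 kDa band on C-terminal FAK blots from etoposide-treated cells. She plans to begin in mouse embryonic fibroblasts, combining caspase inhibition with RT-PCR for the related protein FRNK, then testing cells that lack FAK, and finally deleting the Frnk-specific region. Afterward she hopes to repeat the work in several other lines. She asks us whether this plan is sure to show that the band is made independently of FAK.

In her fibroblasts, she has good grounds for confidence. We know that etoposide lowers FAK in these cells, activates caspase 3 and induces FRNK from its own transcript. FRNK matches the C-terminus of FAK, so the blot looks like cleavage even though the band is newly made. Let us see what each step gives her.

First, she applies 20 µM etoposide with and without QVD-OPh, keeps an untreated control, confirms that caspases are blocked, and blots at 24 hours. She also runs RT-PCR for FRNK's unique noncoding exon. As a guide to timing, that transcript is detectable at 14 hours in apoptosis-resistant Bax/Bak double-knockout fibroblasts. If the band persists and the transcript is induced, that points to FRNK. If the band goes and there is no transcript, that points to caspase cleavage. Partial loss with transcript suggests both, and a persistent band without transcript suggests another source, perhaps a different protease.

Second, and this is the step to remember, she stresses cells with no FAK. She must choose a knockout that keeps the internal transcription unit, as the Fak exon 15 knockout does. You cannot cut a protein that is not there, so a band in those cells is not a FAK fragment.

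That tells her what the band is not. To confirm what it is, she takes the third step and deletes the Frnk-specific noncoding region. She should see the band vanish entirely, with FAK at the same level as in identically treated wild-type cells.

Will her other lines agree? She cannot count on it, because only about a third of cell lines induce FRNK under genotoxic stress, and caspases really do cleave FAK in other settings. Human cells, other kinds of trigger and later apoptosis each need checking. So she should go ahead, begin each new line with the blot and RT-PCR, and map cleavage sites only where the small band needs FAK.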